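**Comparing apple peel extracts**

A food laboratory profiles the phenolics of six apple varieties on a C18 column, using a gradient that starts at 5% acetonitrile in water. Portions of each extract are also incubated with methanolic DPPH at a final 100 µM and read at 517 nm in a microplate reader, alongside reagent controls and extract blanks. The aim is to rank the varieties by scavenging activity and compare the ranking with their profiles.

Most analysts would begin by calculating percent inhibition directly from the absorbances, and here that is correct. Dilute DPPH becomes a problem when the reaction mixture is injected into a water-rich reversed-phase gradient, which consumes radical before it can be detected. In this laboratory, the radical is measured in the wells. Only the extracts pass through the column, so 100 µM is suitable, and millimolar reagent would push the absorbance beyond the reader's useful range.

Subtract the solvent blank from the reagent control, and subtract each extract blank from its matching sample. The second correction matters because red peel pigments can absorb near 517 nm. Then calculate inhibition as 100 × (corrected control − corrected sample)/corrected control, using wells incubated for the same time.

Average the replicates and rank the varieties at equal extract concentration. If several extracts bleach the reagent almost completely, prepare dilution series and compare the concentrations giving 50% inhibition, with lower values indicating greater activity. Finally, plot activity against phenolic content from the chromatograms, remembering that correlation alone does not identify the active compounds.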